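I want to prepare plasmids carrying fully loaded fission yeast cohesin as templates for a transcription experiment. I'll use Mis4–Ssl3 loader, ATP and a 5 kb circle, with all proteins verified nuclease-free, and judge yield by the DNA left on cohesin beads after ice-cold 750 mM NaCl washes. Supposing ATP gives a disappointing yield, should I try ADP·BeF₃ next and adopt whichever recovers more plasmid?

Most people would first blame a low yield on cut circles slipping away, but your nuclease-free proteins make that unlikely. My concern is that you would be optimizing a stand-in for the finished product. A treatment that stalls a process can maintain or even increase an early signal while reducing the outcome. In nematode gonads, losing the gene rskn-1 gives extra staining for an activated kinase, yet the animals behave genetically as though signalling were weaker, possibly because the missing protein both relays and restrains the signal.

Your early signal is plasmid recovery, and the stalling treatment is the analog. You could select it as the winner and then run your transcription experiment on templates with hardly any loaded rings.

When hydrolysis is blocked, cohesin and its loader surround DNA in a channel that precedes entry into the main ring. That enclosure survives cold high salt. Cutting the plasmid frees it from either state, so linearization won't warn you.

Keep ATP, and try varying loader concentration or reaction time. Rank the conditions after incubating the washed beads for 60 minutes at 32°C in 500–750 mM NaCl without nucleotide. This dislodges the intermediate, while rings loaded through hydrolysis largely stay. Choose the condition that leaves the greatest fraction of input DNA above a no-nucleotide control after that hour.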